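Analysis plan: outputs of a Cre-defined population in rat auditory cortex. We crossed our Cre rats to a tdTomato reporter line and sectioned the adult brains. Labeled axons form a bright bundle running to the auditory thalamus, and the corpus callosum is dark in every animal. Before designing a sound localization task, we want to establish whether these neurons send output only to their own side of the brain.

The reporter sections will be scored as "no callosal axons detected; contralateral projection not excluded." Modest labeling can reveal a packed bundle while missing scattered fibers, so the thalamic signal does not establish sensitivity. Both hemispheres also carry label, which hides incoming branches among local ones. More rats would share both problems.

Our conclusion will rest on viral tracing:

1. We will inject a strongly expressing Cre-dependent AAV encoding membrane-bound GFP into one hemisphere and allow three to four weeks.
2. We will sample several auditory fields and include large injections, since small negative injections say little.
3. We will image serial sections through the opposite cortex, beginning at the mirror site, and through the callosum. Branches will count even without a visible crossing.
4. We will require green cell bodies to be tdTomato-positive and confined to the intended layer and side.

Negative results will be reported with areas and injection sizes, and checked by single-axon reconstruction. Evidence for this reporter failure comes from one mouse line, so we will compare both colors within each rat.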